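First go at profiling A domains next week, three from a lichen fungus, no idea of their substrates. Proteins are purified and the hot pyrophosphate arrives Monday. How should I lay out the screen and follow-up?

Screen each domain against the twenty standard amino acids individually, then retest the hits quantitatively. Add ornithine, beta-alanine, pipecolic acid, 2-aminoisobutyric acid, anthranilate and a few hydroxy and keto acids, since fungal domains often use unusual substrates.

- Use 100 µL containing 50 mM HEPES at pH 7.5, 10 mM MgCl2, 1 mM DTT, 2 mM ATP, 1 mM substrate, 1 µM enzyme and 0.2 mM pyrophosphate (about 0.2 µCi). Add pyrophosphate last to limit precipitation.
- Run duplicates with no-substrate and no-enzyme blanks, a total-counts vial and, ideally, a known active domain.
- After 30 minutes at 25 °C, add 500 µL of 1.6% charcoal in 3.5% perchloric acid and 100 mM unlabelled pyrophosphate. Pellet, wash three times and count.
- Retest hits and their analogues with a time course, staying below about 10% of equilibrium exchange, then titrate from 0.01 to 5 mM. Saturated reactions make poor substrates look good.

If a domain is silent, try 5 µM for two hours. Exchange needs adenylation to run backwards and can miss a working domain, so next rescreen the whole panel by hydroxylamine trapping, which needs only the forward reaction (10 µM enzyme, 150 mM hydroxylamine, substrate and MgATP at pH 8 for 16 hours at 30 °C, then acidic ferric chloride, read at 540 nm against blanks). If both fail, check for aggregation and widen the panel using neighbouring genes as clues.

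Confirm winners with a second prep and, if possible, carrier loading by MS. If several residues attach, cut substrate and ATP to about two equivalents per protein.

Before Monday, practise the charcoal washes without label and desalt the proteins, because carried-over amino acids raise the background.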